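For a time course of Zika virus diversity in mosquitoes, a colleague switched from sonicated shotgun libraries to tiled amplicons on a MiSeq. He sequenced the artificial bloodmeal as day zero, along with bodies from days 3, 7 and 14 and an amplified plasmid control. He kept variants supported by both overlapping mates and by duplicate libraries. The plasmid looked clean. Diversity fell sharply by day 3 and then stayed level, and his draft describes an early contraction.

The contraction rests entirely on day zero, the only sample taken straight from blood. Such RNA can carry enough false G>U calls to raise diversity several-fold, probably through guanine oxidation. Dropping sonication does not prevent damage that happened earlier. Both mates read the same miscopied cDNA, duplicates can share the bias, and the plasmid never touched blood.

He should return to the low-frequency calls, trim primers, match depth and tabulate all twelve substitution types in genome orientation, keeping G>U distinct from C>A. The rate of X>Y is the number of Y bases at consensus X sites divided by their total depth. The key question is whether rare, scattered G>U is enriched in the meal relative to the bodies. An excess in all libraries would instead suggest shared processing.

If only the meal is affected, he should substitute the stock or an unaffected meal made from it. Otherwise, he can exclude G>U in the affected frequency range at every time point, flagging those calls as uncertain. He should then redraw the curve with and without G>U. This artifact is not widely documented, and if his spectra match, his reading stands.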